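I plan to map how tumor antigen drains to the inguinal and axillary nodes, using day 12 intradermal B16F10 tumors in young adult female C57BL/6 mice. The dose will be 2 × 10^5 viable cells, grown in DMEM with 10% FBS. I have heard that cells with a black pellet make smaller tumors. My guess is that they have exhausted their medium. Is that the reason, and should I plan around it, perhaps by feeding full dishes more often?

Yes, plan around it. With your medium, dose, route and mice, black pellets give smaller day 12 tumors than gray to white ones, though that may not extend to every stock. It is also established that cultures at about 80–100% confluence pellet black, while sparser ones pellet pale.

Your explanation is plausible but unconfirmed. Overgrowth is probably behind both the color and the poor growth, but it could act through spent medium or through crowding itself. Extra feeding addresses only one of those possibilities, so I would not rely on it. Keeping cultures sparse gives you pale cells without having to settle the cause.

1. Thaw a vial and split it first at 50–60% confluence.
2. Seed 1.5 × 10^6 cells in 8 mL per 10 cm dish.
3. Split about daily, never going beyond 80% confluence, which is roughly 6 × 10^6 cells per dish.
4. Harvest after 3–5 passages and inspect the pellet. Gray to white is what you want, odd as that may seem for a melanoma.
5. Confirm at least 95% viability and inject your planned dose.
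6. If the pellet is black, try a fresh thaw first, even when the cells are fully viable. Thinning out a dark culture has not been shown to restore tumor formation.

If your stock stays black even when sparse, use confluence as your guide. If you ever need to use a darkened culture, first inject equal viable numbers of dark and pale cells into about five mice each and compare tumors on days 4 and 12. Smaller tumors from the dark cells mean the rule stays, while matching growth across repeated batches lets you relax it.

Pale cells still give tumors of about 5–15 mm, so record each diameter beside its node measurements. For your drainage map, schedule daily splits and inject only the pale harvests.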